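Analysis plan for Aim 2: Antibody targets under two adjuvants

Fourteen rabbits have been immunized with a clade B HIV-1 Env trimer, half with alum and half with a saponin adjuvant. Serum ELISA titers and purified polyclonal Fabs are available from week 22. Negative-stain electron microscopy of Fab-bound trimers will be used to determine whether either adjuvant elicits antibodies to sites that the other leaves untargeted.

The natural first choice is to image Fabs on the immunogen alone, but this can overlook responses, especially at conserved gp41 sites, and create a false adjuvant difference. We will therefore complex every rabbit's Fabs separately with the immunogen and a related, native-like heterologous trimer that binds the sera, using identical conditions and similar particle counts. Sites found on either will form that rabbit's minimum repertoire. Because supporting evidence is sparse, we will compare adjuvants per probe as well as on the combined lists. Differences that disappear may reflect detectability alone.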